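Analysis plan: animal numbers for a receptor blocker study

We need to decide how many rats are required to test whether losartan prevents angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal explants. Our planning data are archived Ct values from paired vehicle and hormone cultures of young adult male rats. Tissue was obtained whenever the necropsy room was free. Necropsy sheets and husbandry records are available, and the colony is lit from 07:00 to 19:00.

The usual approach would pool all archived pairs to estimate the effect and its variance, but that may mix responsive and unresponsive tissue. Even with free feeding, suppression appears in fat collected 6 or 12 hours after lights-on and is undetectable at lights-on or mid-dark, apparently following phospholipase C β4 (PLCβ4) levels. Pooling could shrink the effect and inflate the animal count. Early collection in the new study could also leave losartan nothing to block.

1. Before examining outcomes, we will convert each euthanasia time to hours since lights-on (ZT). Planning estimates will use fed donors from ZT6 to ZT12, favoring those near ZT6. Intermediate hours are presumed suitable but unverified. Other times, including the uncharacterized mid-morning, will be listed separately, as will fasted donors and mixed depots.

2. We will compute ΔCt as LPL minus reference Ct, each rat's ΔΔCt as hormone minus vehicle ΔCt, and fold change as 2^(−ΔΔCt).

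3. Since the window is only weakly established, a pilot will compare ΔΔCt directly between ZT0 and ZT6. It will include losartan wells to estimate their variability.

4. Main collections will start at 13:00, with subsequent rats taken soon after and times recorded. Chow and water will remain available through transport and holding. We will dissect immediately, freeze a sample, and distribute each rat's perirenal fat among vehicle, hormone, losartan and the combination. Preincubation will be fixed. Hormone exposure will be 1 µM for 16 hours, a deliberately supraphysiological reference.

5. Blockade will be each rat's hormone ΔΔCt without losartan minus that with losartan. For 80% power at a two-sided 5% level, we will use approximately n = 8(s/d)² + 2 rats. Here s is the standard deviation of blockade at ZT6, and d is half the mean ΔΔCt of eligible donors, our smallest reversal of interest.

6. If hormone alone fails to suppress LPL, blockade will be considered uninterpretable. We will audit timing, food access and PLCβ4 protein, and test the downstream pathway with 10-100 nM phorbol myristate acetate.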